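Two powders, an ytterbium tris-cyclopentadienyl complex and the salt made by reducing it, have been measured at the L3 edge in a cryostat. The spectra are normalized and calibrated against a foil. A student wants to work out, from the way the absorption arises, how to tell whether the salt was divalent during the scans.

Compare the main peak positions directly. The peak arises from 2p→5d excitation, so its energy depends on how the core is screened. An added 5d electron screens weakly and barely moves it, which is why 4fⁿ5d¹ complexes need a second-derivative check for a vanishing shoulder. Ytterbium instead goes from 4f¹³ to 4f¹⁴. This compact electron screens strongly, lowering the peak by 7–8 eV, so that shift identifies Yb(II), even though its shoulder remains. Because absorption from different species adds, any Yb(III) contributes another peak 7–8 eV above the divalent one.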